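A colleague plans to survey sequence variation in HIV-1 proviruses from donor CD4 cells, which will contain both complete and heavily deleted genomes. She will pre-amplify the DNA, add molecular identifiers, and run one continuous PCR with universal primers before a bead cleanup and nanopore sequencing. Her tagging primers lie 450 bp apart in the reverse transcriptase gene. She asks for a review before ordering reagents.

Most people would begin with one uninterrupted PCR and a final cleanup, and that is the right choice here.

Dividing amplification into four ten-cycle rounds with cleanups is useful when primers span nearly the whole provirus. Products then differ by many kilobases, and that recipe delivers sufficient DNA with the long ones still present. Her primers enclose only 450 bp. A provirus lacking either binding site gives no product, and those retaining the region give essentially the same short length. The size of the surrounding genome does not enter into the amplification, so extra rounds would add handling for a product that ordinary PCR makes readily.

She should use the polymerase's standard extension time for 450 bp, run enough cycles to meet the library input, and include a no-template control. Her cleanups should use a bead ratio that retains short amplicons. After confirming the band, she can sequence, build a consensus for each identifier group, and collapse duplicates from pre-amplification into distinct variants. The plan is approved with its single amplification run.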